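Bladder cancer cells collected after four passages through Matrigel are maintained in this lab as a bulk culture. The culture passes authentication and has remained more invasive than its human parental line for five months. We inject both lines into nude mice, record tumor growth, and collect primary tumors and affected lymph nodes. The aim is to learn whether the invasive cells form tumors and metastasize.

1. Before injecting, find a heritable marker of the selected cells by DNA-content cytometry and copy-number profiling. An authenticated, stably invasive culture can still contain many parental-like cells.

2. Measure the marked fraction in the injected batch, because proportions drift.

3. Compare it with the marked fraction among human tumor nuclei in every lesion, using unfixed tissue. Parental-like cells can produce nearly all the growth, which size measurements cannot reveal.

4. Confirm ancestry with a second marker, since ploidy can change, and attribute tumors and metastases only to the populations recovered.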